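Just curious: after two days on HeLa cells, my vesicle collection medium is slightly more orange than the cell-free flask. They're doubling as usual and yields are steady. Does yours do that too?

That slight orange shift is normal after two days on HeLa cells. They release lactate and CO2, which lower the pH and turn phenol red towards orange, while the cell-free flask stays redder. With normal doubling and steady yields, there's nothing to change.

It would only deserve attention in a couple of situations:

- If it turns yellow but stays clear, the cells are probably too dense, so seed fewer or add more medium.
- If it yellows suddenly and goes cloudy, check for contamination and discard that collection.

Compare colours straight out of the incubator, because medium turns pinker as it loses CO2 on the bench.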